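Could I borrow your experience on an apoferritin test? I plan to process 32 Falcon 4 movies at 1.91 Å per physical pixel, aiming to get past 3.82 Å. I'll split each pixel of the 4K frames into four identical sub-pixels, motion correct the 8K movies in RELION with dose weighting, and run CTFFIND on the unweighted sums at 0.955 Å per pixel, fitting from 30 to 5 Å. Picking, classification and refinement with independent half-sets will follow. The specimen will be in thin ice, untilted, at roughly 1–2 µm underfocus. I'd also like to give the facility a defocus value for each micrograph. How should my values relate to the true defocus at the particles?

The unusual step is the pixel splitting, so I'd first check whether it can move the Thon rings. Duplication leaves the field of view unchanged, and 0.955 Å is the correct new pixel size, so each ring stays at its true spatial frequency. It adds a smooth attenuation, roughly 17% in amplitude at 5 Å along the axes, and mirrored copies of the spectrum beyond the physical Nyquist limit of 3.82 Å. The copy of your fitting band begins at about 3.1 Å, well outside the fit. Neither effect shifts the zeros you are using.

Next is whether the rings become too closely spaced to sample. Assuming 300 kV and 2 µm underfocus, they are roughly 0.006 Å⁻¹ apart at 5 Å. A 512-pixel box at 0.955 Å samples every 0.002 Å⁻¹, giving about three samples per ring at the most demanding end of your range. That is adequate, and CTFFIND's resampling of small pixels, or a 1024-pixel box, gives more margin.

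Finally, CTFFIND reports an average over the scattering material, while the particles lie at different heights. In untilted ice roughly 20–40 nm thick, the centres of 12 nm apoferritin particles will lie within about 15 nm of the middle. That is only around 1% of your defocus, although per-particle refinement may help at the highest resolution.

Your values should match the true mean defocus at the particles to within roughly a few tens of nanometres, with no factor or offset from the splitting. Give the facility the mean of the two fitted defocus values for each micrograph, along with the astigmatism, without rescaling. They rest on frequencies the detector sampled properly, so they hold whether or not the reconstruction gets past 3.82 Å.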